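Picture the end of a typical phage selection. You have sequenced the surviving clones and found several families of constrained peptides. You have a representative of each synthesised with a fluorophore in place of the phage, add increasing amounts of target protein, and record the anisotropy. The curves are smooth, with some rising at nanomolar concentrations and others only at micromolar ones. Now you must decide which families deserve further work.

Before deciding, ask which molecule you measured. Each curve belongs to a peptide plus a linker and dye. These differ chemically from a protein fusion, so surviving display does not make that attachment site safe. The penalty can reach a hundredfold or more, although we have little evidence about its frequency. Make each hit three ways, with dye at one end, at the other, and absent. Compare the labelled forms, but rank by the bare peptide, using surface plasmon resonance or competition. Never abandon a family over one weak conjugate.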